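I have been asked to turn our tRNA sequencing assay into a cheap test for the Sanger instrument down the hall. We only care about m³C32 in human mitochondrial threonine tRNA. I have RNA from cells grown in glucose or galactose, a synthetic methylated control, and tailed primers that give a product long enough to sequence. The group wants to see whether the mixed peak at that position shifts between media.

My trace will only show cDNAs that cross the site and reach the other primer's binding region, so I need both bypass and miscopying. HIV-1 RT comes to mind because it is error-prone, as does RT-1306 because it handles m¹A. Neither trait establishes what happens at m³C. ProtoScript II, though derived from M-MuLV, tends to stop there less than HIV-1 RT and miscopy slightly more than either. Changing the sequencer does not change that chemistry.

I will use ProtoScript II in its supplied buffer with 1 mM dNTPs and 10 mM DTT for one hour at 42 °C. For tRNA I will add 16 hours at 35 °C, although that extension's benefit is unproven.

Reading in the tRNA's orientation, I will divide non-C peak signal by total signal, expecting mostly T. An AlkB-treated aliquot should return toward pure C. These ratios give only rough, relative levels.

Support for the enzyme ranking is narrow, and PCR hides stops, so I will also check extension across the synthetic control on a denaturing gel.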